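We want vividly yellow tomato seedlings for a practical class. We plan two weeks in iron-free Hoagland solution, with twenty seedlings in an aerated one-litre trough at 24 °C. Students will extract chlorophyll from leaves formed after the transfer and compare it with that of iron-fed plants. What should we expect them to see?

Most people would worry about iron stored in old leaves, but you are sampling new growth, where deficiency shows first. I am more interested in twenty users drawing on one reservoir. What one takes is denied to another, and effects that depend on it shrink. In yeast, for instance, a lipid-binding drug can look inactive, probably because the fluorescent probe used to watch it already holds the lipid.

Your seedlings will each have the nutrients in just 50 ml. I suspect that they will yellow less than you hope, leaving students to think that iron matters little. That direction comes from Arabidopsis, and needs checking in tomato.

In Arabidopsis, part of the chlorosis seems due to manganese and zinc, taken in by transporters switched on to find iron. Crowding the plants or diluting both metals keeps leaves greener. Before term, therefore, try 400, 100 and 50 ml per seedling, with manganese and zinc at full Hoagland strength and iron-fed controls for each. Measure new-leaf chlorophyll and use the volume with the greatest contrast, which I expect to be 400 ml.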